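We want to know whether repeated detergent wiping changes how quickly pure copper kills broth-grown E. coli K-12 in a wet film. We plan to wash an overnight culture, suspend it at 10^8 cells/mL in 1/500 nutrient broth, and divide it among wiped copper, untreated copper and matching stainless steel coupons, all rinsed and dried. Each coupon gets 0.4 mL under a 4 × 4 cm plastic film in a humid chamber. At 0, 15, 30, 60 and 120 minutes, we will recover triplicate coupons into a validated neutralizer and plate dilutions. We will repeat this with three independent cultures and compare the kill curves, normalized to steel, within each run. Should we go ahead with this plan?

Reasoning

Killing on wet copper depends largely on dissolved copper ions, so the suspending liquid matters. Broth components bind copper and can protect bacteria, but washing the culture and diluting the broth 500-fold leaves little of that capacity. The cells bind copper too, and 10^8 per mL may die more slowly than a sparse suspension. Still, the metal continually supplies ions, and both copper groups receive the same suspension, so the comparison stays fair.

The plastic film restricts air exchange as well as spreading the drop, and copper dissolution uses oxygen. Spreading 0.4 mL over 16 square centimetres gives a layer 0.25 mm deep, which small solutes cross in about a minute. Washed overnight cells with so little food respire slowly, so I would not expect them to exhaust the oxygen quickly. Any restriction applies to both surfaces as part of the wet condition being tested. The film also fixes the contact area, preventing a change in wettability from altering exposure, while the humidity limits drying.

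Detergent could leave a residue that injures membranes or coats the metal. Rinsing removes most soluble material, and the outer membrane makes E. coli fairly tolerant of traces of ordinary surfactants. A layer that survives rinsing, or an oxide changed by rubbing, is part of what repeated wiping does to copper and belongs in the answer.

Copper carried into the recovery liquid could keep killing after sampling, making the curves look too steep. The validated neutralizer deals with that, while the time-zero coupons reveal differences in initial recovery and steel tracks losses unrelated to copper. Each coupon starts with 40 million cells, leaving several logs of measurable decline across the four later times, and comparing within runs removes much of the variation between cultures.

None of these effects looks likely to distort the comparison between wiped and untreated copper. I am reasonably sure the design is sound, so go ahead as planned.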